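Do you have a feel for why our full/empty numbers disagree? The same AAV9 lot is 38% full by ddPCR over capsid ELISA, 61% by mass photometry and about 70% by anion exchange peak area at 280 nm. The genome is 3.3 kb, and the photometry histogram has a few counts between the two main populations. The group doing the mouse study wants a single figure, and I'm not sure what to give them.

I'd give them about 60% full by mass photometry, which counts particles directly. Keep the intermediate counts in the total, but don't call them full, as they're probably partially filled.

Anion exchange reads high because DNA also absorbs at 280 nm, so full capsids give more signal each. Response correction could bring that 70% down to around 50% or somewhat lower. The 38% divides one assay by another, and errors of 20 to 25% in each could cover the gap. To chase it, check the ELISA against an independent AAV9 standard and repeat the ddPCR with a second target.

The mice will presumably be dosed by vector genomes, so do that ddPCR check first. If it reads low, they'll get more vector than intended.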